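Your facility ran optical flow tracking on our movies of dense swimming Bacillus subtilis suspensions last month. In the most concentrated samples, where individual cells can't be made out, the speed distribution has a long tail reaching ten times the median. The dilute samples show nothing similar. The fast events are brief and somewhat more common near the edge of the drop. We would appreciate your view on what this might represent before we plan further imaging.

Our best bet is that most of the extreme tail is tracking error. Dense B. subtilis suspensions do produce collective jets and vortices, but ten times the median is unusually fast. In order of likelihood, we would consider these causes.

1. Optical flow mismatches the changing texture as overlapping cells move through focus, with the meniscus adding distortion. This gives isolated vectors lasting one frame. Reject those that fail forward and backward tracking or a local median test.
2. Evaporation or slipping of the contact line moves the fluid. Events would coincide with edge movement or point mainly radially, and should diminish in a sealed, humid chamber.
3. The bursts are real collective jets, which should span neighbouring vectors and persist over several frames.

Before imaging again, inspect about twenty of the fastest events in the raw movies and compare them with particle image velocimetry on the same frames.

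If doubt remains, add sparse 1 micron fluorescent beads and record at around 100 frames per second, with exposures of a few milliseconds, at both edge and centre. Real speeds should appear in the beads and hold when you analyse every second frame. Leave an air space in the chamber, because dense suspensions quickly exhaust their oxygen.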